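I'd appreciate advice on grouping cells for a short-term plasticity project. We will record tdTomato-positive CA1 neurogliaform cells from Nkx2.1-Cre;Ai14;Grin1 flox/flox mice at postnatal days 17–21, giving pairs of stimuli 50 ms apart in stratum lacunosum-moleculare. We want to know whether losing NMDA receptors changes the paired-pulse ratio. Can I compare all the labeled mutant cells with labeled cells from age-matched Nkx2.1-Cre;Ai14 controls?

Yes, pool the labeled mutant cells and compare them with your controls. Sorting individual cells becomes necessary when many labeled cells retain NMDA current, as happens with Htr3A-Cre, where about half of labeled CA1 neurogliaform cells keep NMDA/AMPA ratios above 1. Your driver is Nkx2.1-Cre, and by days 16–21 its neurogliaform cells have lost nearly all synaptic NMDA current. Your recordings fall within that window. Divide the second EPSC peak by the first in each cell, use several animals per genotype, and run the genotype comparison as planned.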